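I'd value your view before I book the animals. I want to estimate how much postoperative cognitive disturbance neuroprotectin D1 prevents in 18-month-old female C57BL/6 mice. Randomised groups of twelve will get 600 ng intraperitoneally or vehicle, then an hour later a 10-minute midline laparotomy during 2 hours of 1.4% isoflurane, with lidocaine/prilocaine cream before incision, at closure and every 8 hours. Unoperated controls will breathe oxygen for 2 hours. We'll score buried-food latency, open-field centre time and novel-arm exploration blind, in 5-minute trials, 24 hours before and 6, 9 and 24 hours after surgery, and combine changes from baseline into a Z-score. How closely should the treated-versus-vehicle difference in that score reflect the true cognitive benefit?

All three tests require a mouse to move, so my first thought is whether soreness or residual anaesthetic could pass for poor cognition. Isoflurane clears quickly, and little sedation should remain at six hours, even in old mice. A brief laparotomy with repeated local anaesthetic should also leave them able to walk and dig for five minutes. Both operated groups share these burdens, so to distort your comparison, slowing would have to be severe enough to push scores to their limits, or be substantially relieved by neuroprotectin D1. The compound can reduce inflammatory pain, but with a small wound already treated in both groups, that contribution is probably minor.

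Repeated testing could also matter, because mice learn to find the food and lose interest in familiar arenas. However, both groups follow the same schedule, and your unoperated controls will show that drift. It is more likely to cost a little sensitivity than to create a false benefit.

I would book the animals and expect the difference to track the true benefit reasonably closely, within sampling error of roughly 0.4 within-group standard deviations (one standard error). Total distance, speed and arm entries from the same videos will let you confirm that mobility was comparable. Since centre time also reflects anxiety, describe the result as protection against early, delirium-like disturbance.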